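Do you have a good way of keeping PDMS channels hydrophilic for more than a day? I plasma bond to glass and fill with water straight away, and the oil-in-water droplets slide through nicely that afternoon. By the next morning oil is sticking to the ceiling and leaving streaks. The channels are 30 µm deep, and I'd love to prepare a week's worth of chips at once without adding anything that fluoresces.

Coat the channels with polyvinyl alcohol (PVA) straight after bonding. Plasma treatment fades as uncured chains migrate to the surface, whereas baked PVA generally stays hydrophilic for weeks and adds no appreciable fluorescence.

Make 1% by weight PVA in water, using a grade that is about 88% hydrolysed. Stir at 80 to 90 °C until clear, cool, and filter at 0.45 µm. Fill the channels within a few minutes of plasma bonding, leave for 10 minutes, blow them completely clear with nitrogen, and bake at 110 °C for 15 minutes. Repeat the filling, clearing and baking twice more. Clear them thoroughly, because leftover liquid can dry into plugs at 30 µm depth.

Store the chips dry with tape over the ports, and flush with your surfactant solution for five minutes before introducing oil. Use a fresh chip each day, since oil left overnight can foul even a good coating. If streaks persist, bake the next batch of PDMS overnight at 120 °C, off the mould and before bonding, to reduce the mobile chains.

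If you have no PVA, store freshly bonded chips filled and fully submerged in water, which often preserves them for a week. Filling alone is unreliable because such shallow channels can dry out through the PDMS overnight.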